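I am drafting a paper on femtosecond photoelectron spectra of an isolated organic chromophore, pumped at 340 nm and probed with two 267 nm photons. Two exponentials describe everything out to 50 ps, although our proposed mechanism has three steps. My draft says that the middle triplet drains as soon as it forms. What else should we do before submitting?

Hold that sentence until you know the triplet would have been visible. Photoionization generally leaves the existing hole untouched, so a state with a deep hole may need more energy than you supplied, however long it lives.

First, obtain each state's dominant configuration, watching for triplets that resemble no low singlet. Strip out the excited electron to find the corresponding cation state. Subtract the gap between the two, calculated at the excited state's geometry, from your 9.3 eV. If ample energy always remains, your reading is plausible, though overlapping bands deserve a look.

If little or none remains, arrange extreme-ultraviolet measurements covering high binding energies. Meanwhile, collect magic-angle transient absorption in cyclohexane with a 340 nm pump, corrected for solvent response and chirp. Fit individual bands with sequential kinetics, including the instrument response. A picosecond decay with a matching rise would challenge your sentence, although you should try a second solvent to check for cooling.

Present any hidden step as tentative until corroborated in the gas phase, and do not substitute the solution lifetime.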